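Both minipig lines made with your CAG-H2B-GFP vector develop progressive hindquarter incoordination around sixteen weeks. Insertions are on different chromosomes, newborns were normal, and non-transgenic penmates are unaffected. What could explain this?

My best bet is toxicity from the H2B-GFP itself, driven hard by CAG. In pigs this construct can give normal newborns, then axonal degeneration and hind limb ataxia at three to five months. Two independent insertions make a disrupted gene very unlikely, and healthy penmates argue against feed or infection. Excess histone fusion is the probable cause, though that is unproven and no safe level is known.

I would consider these causes, in order:

1. The fusion is damaging neurons or glia. Look for Wallerian degeneration in the brain and spinal tracts, and check for earlier onset in higher expressers. The fix is a single copy under a weaker or inducible promoter.
2. The problem is muscle weakness that resembles ataxia. CAG is very active in skeletal muscle and heart. Raised creatine kinase, an abnormal biopsy and preserved proprioception would point here, and you would need to reduce expression in muscle. Muscle lesions can also accompany the axonal disease, so a biopsy alone won't settle it.
3. Something else is shared by both lines. Check for an expressed selection cassette and, if they were cloned from the same cells, a donor mutation. Healthy non-transgenic littermates argue against a background mutation much better than unrelated penmates do. Remove the cassette or change donor accordingly.

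The quickest way to separate these is a veterinary neurological and lameness examination with creatine kinase and AST, adding vitamin E, selenium and copper as cheap exclusions. Then necropsy an affected pig alongside an age-matched control, taking brain, several cord levels, ganglia, sciatic nerve, muscle and heart. Freeze some of each before fixing, so you can compare fusion and native H2B by western blot and see whether lesions track expression.

Meanwhile, pause breeding, report the phenotype to your welfare body, provide non-slip flooring and agree humane endpoints, as affected pigs will probably need euthanasia. Film younger carriers weekly to catch the onset.

If you rebuild, I would knock a promoterless IRES-H2B-eGFP into the ACTB 3′ untranslated region, preserving the stop codon and native polyA signal. Expect roughly half the brightness, which is ample for chromosome imaging and compatible with healthy breeding pigs. Keep them heterozygous, since homozygote safety is unknown. Simply moving CAG-H2B-GFP to a safe harbour may still give too much protein. Single-copy NLS-GFP at ROSA26 is an alternative unless you need to see mitotic chromosomes. Either way, age founders and offspring well past five months before expanding.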